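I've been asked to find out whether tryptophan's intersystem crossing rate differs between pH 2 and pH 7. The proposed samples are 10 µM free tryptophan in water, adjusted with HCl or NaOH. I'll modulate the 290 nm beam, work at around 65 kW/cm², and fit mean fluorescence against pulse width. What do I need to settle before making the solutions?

The acid recipe is my problem. With HCl alone, fluorescence will increase across 0.5–10 µs, presumably through proton transfer after excitation. That could cover up triplet relaxation, and I might mistake the distortion for slower intersystem crossing. The increase weakens but lingers at intermediate pH, so I shouldn't assume my neutral sample escapes it. In acid, 40 mM HEPES makes it negligible and spares me a proton-exchange model. I'll put that concentration in both solutions, set each pH afterward, and inspect the microsecond region before fitting.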